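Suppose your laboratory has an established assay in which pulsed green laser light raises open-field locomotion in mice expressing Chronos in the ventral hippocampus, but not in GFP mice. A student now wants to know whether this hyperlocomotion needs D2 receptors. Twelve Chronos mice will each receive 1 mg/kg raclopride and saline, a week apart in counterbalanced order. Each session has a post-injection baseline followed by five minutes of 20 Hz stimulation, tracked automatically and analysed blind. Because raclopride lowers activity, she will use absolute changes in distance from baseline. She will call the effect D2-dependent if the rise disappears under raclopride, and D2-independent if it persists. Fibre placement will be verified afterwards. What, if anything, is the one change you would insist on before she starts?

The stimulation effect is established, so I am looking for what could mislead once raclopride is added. Green light can be seen by the mouse, and the GFP animals show that it does not raise locomotion when they are undrugged and already exploring. Does that still hold after raclopride? At 1 mg/kg the mice will be much less active, and a sudden flashing light might rouse a quiet animal even though it adds nothing to a busy one.

If so, Chronos mice would move more during stimulation even with the hippocampal effect fully blocked, and her rule would declare D2 independence. Neither saline sessions nor baseline subtraction would expose that, because the artefact would need drug and light together. I can identify this as a risk, but its presence and size can only be learned by illuminating drugged mice that lack the opsin.

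I would insist on adding a GFP group given identical light under both raclopride and saline, in the same counterbalanced design. She should claim that the effect survives only if drugged Chronos mice rise reliably more than drugged GFP mice. If both rise and the difference is uncertain, the question stays open. I am confident that she needs this control, whichever way the result falls.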